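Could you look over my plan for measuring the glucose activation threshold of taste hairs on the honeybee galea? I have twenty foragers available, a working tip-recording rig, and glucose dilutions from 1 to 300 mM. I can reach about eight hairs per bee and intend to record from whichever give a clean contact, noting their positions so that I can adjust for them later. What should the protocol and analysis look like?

First map the response to plain water at all eight positions, and use that map to fix which hairs you will record in every bee.

The reason comes from *Bombus terrestris*. Its galeal A-type hairs 4–6, counted from the tip, fire more to water than hairs 1–3, and those spikes cannot be told from the main sugar neuron's. Nonstimulating sugars suppress this firing above about 10 mM. If your test sugar does that too, subtracting water removes too much and can raise the threshold. Your position adjustment would also treat the changing background as constant, while ignoring the blank would count water spikes as detection. Bumblebee thresholds should therefore come from hairs 1–3. The evidence is narrow, however, and honeybees need their own map.

1. In a few pilot bees, touch each position with demineralized water and identify the consistently quietest hairs.
2. Run a series of a nonstimulating sugar to see how their remaining background changes. Try lactose, checking that it does not excite these hairs.
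3. Write down your chosen positions before examining any glucose responses.
4. Give each chosen hair water and then the glucose series, leaving at least three minutes between contacts.
5. Count spikes between 0.1 and 1.1 seconds after the contact artifact.
6. Inspect spike timing to separate neurons. In bumblebees, shape is unreliable, the main neuron bursts at 5–10 ms intervals, and doublets under 2.5 ms contain an extra spike to exclude. Confirm that these rules suit your traces.
7. Keeping hairs separate, fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`. Make concentration a factor and select the error distribution by checking residuals.
8. Report the lowest concentration significantly above water after multiplicity correction, and the dilution just beneath it.

Your result will describe those hairs. A forager's behavioral detection limit may differ.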